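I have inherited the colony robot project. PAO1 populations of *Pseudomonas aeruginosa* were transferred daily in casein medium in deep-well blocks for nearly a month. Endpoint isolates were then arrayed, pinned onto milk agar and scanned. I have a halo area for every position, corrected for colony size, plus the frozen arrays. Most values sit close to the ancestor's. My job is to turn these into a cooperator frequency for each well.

Living on casein takes both LasB and the secreted aminopeptidase PaAP, and halo area mostly measures LasB. An rpoS mutant skimps on PaAP but clears milk like the ancestor, so no image threshold will find it. I could be miscounting as much as a quarter of a well.

I therefore need to repin everything from fresh colonies, especially the normal-looking positions. The key plate is ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), read after 24 hours at 37°C. Each array gets wild-type, lasR and rpoS controls. A halo with faint or no NAG growth means a provisional rpoS-type cheater. I will also check LasR on M9 with 0.1% adenosine as sole carbon source for 48 hours, and count only triple positives as cooperators.

NAG has had little validation, and partial mutants can slip through. I will sample every class, cooperators included, for liquid NAG retests, rpoS sequencing and casein assays. Real cheaters should struggle alone yet gain on a cooperator of matching psdR background when started at 1:99.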